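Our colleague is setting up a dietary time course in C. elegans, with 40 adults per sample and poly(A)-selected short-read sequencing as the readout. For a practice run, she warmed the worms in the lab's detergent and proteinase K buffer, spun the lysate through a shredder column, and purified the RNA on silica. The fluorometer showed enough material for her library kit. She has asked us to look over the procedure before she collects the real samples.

Remove the incubation and put intact worms straight into a bead mill. Warm digestion can leave RNA badly fragmented, with integrity around the middle of the ten-point scale, whereas milling alone can keep it near the top. The likely explanation is that nucleases act while the animals slowly dissolve, although the cause is not established.

Her fluorometer reading cannot settle the matter, since both routes recover similar amounts. Replacing only the shredder with a mill would not help either, because the damage would already be done. In her design, poly(A) selection would discard the upstream pieces of broken transcripts, so uneven degradation could resemble a response to diet.

She should start from these conditions:

1. Load each mill-compatible tube with a 5 mm RNase-free steel bead and 350 µL of RLT plus 1% beta-mercaptoethanol. The guanidine in RLT inactivates nucleases as they are released.
2. Add washed worms with minimal liquid, and confirm the transfer.
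3. Run the TissueLyser at once for 2 minutes at 20–30 Hz at room temperature. Turn the rack around and repeat.
4. Spin for 3 minutes at top speed and keep the supernatant, freezing it at −80°C if necessary.
5. Add one volume of 70% ethanol, purify with RNeasy, and elute in the minimum permitted volume.

The supporting evidence is narrow, and these settings come from general practice, so she should first test three pools of roughly 30 worms. Each needs a capillary electrophoresis trace as well as a concentration. The target is an RNA Quality Number of 8 or more with crisp ribosomal peaks. Leftover carcasses or low recovery call for longer milling or smaller beads, while poor integrity calls for less waiting and warming.

During the time course, she should carry a control pool through extraction and inspect every library's gene-body coverage for 3′ bias.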